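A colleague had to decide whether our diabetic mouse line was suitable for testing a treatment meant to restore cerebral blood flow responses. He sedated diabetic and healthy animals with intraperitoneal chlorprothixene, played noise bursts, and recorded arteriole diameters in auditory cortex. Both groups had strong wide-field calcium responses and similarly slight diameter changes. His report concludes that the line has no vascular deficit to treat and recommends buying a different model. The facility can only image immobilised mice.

The line should not be dropped on these data. The healthy mice hardly dilated, which left no room to detect a deficit. Chlorprothixene can suppress nearly all evoked dilation in pial and penetrating arterioles, possibly by blocking alpha-1 adrenergic receptors on smooth muscle. It leaves wide-field calcium largely intact, so his evidence of a healthy preparation does not extend to the vessels. Longer bursts will not recover the response.

The essential correction is to repeat the comparison under about 1% isoflurane alone, delivered identically to both groups after a short induction. Keeping the sedative as a premedication risks keeping the problem. Light isoflurane barely enlarges resting vessels and gives a later, often bigger dilation, whereas levels beyond roughly 1.5% reportedly weaken it.

In each session, he should let resting diameter level off, then use dual-wavelength intrinsic imaging to locate the activated cortex and tell arteries from veins. He should sample comparable calibres and depths in both groups, because each affects timing. A good starting stimulus is white noise at 80 dB for 2 seconds. Pilot recordings under isoflurane should determine how long to search for the peak and how long to wait between trials. The outcome, taken from trial averages, is 100 × (peak − baseline) / baseline, accompanied by baseline diameter and the times of onset and peak.

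Support for this explanation is narrow and other labs' findings are mixed, so he should verify that healthy mice now dilate well beyond their fluctuations during silence. He can also check the old movies for reduced spontaneous diameter changes, which would fit drug suppression. The diabetic animals need their own pilot, as they may respond differently to the anaesthetic.

Only then can he judge whether there is a deficit to treat, bearing in mind that coupling under anaesthesia differs from coupling in waking animals.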